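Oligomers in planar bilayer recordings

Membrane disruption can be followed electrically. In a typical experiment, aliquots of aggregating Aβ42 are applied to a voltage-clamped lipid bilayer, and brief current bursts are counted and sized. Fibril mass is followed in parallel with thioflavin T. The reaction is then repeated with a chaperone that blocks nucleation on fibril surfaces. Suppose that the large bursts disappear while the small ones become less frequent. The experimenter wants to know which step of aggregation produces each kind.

A burst requires an oligomer both to form and to remain active, and a chaperone can interfere with either. Blocking fibril surfaces should spare primary nucleation, so complete loss raises the suspicion of neutralisation. The vanished class could be primary, and the partly surviving class secondary.

Count the two classes separately, at dilutions where individual events are resolved, and apply three tests.

First, plot each count against fibril mass from the early lag phase to the plateau, at several monomer concentrations. Secondary products rise as fibrils grow, whereas a substantial earlier rise suggests primary formation.

Second, add about 2% fibril seeds and confirm that the lag largely disappears. Secondary products should now dominate.

Third, use a chemically unrelated secondary-nucleation inhibitor, comparing reactions at their own half-times. It should selectively reduce the secondary class.

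Assign origins only when these tests agree. The supporting evidence comes from recombinant Aβ42 in vesicles, so check neutralisation in your bilayer by adding the chaperone to preformed aggregates containing both classes. Lost bursts then indicate action after formation, without proving binding or disassembly.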